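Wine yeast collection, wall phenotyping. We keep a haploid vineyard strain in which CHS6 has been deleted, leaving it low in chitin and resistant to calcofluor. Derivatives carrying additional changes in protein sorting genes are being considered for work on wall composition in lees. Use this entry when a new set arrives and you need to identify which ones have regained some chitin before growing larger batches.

Most people reach for YPD and increase the calcofluor until something stops growing. However, 50 µg/mL on YPD can miss modest gains in chitin, while 100 µg/mL can inhibit sorting mutants that gained none.

1. Make synthetic complete agar in 900 mL per final liter. Cells reportedly produce more chitin on it, which may expose weak effects.
2. Sterilize, cool, and add 100 mL of sterile 0.7 M potassium phosphate, pH 7.0, so that the dye will stay dissolved.
3. Add calcofluor to 50 µg/mL, leaving some agar dye-free to reveal ordinary growth defects.
4. Calibrate in the vineyard background, because the slender evidence comes from a laboratory strain. Seek the lowest dose that separates chs6Δ apl6Δ from chs6Δ and spares chs6Δ apl1Δ, checking by chitin assay that these controls behave as intended.
5. Spot tenfold dilutions beside wild type and the parent, so that inhibition can be judged on one plate. Read after two and three days at 30°C.
6. Assay chitin in reproducibly dye-sensitive derivatives and borderline negatives, since other defects also cause sensitivity.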